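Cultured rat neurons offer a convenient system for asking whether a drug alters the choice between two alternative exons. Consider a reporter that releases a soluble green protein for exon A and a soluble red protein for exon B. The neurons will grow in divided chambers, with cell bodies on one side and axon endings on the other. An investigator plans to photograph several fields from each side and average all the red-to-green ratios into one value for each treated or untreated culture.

Fields from the two sides should be kept separate until they have been shown to agree. Free diffusion of the fluorophores does not guarantee a uniform ratio. In the motor neurons of fly larvae, reporters for mutually exclusive cacophony exons show a stronger preference for the dominant exon in terminals than in cell bodies. My own suspicion is that reporter transcripts are selectively transported and translated locally. If rat neurons show a similar shift, a drug that merely reduces the number of measurable endings could change the pooled average.

To find out whether pooling is acceptable, image both compartments of the same neuron type in a few treated and untreated cultures. Use matched, unsaturated settings, and judge agreement against the smallest drug effect of interest. To test whether a difference depends on the colors, repeat the imaging with a color-swapped construct at the same settings.

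For this drug experiment, designate the cell body chamber in advance, compare treated with untreated cultures there, and report the results as cell body ratios.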